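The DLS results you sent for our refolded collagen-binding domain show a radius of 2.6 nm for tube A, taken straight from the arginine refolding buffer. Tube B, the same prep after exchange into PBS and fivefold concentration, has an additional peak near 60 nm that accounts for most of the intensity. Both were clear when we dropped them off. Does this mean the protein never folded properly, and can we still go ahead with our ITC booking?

No, this doesn't suggest that it never folded, and I'd keep the booking. A 2.6 nm radius fits a compact protein of roughly 30 kDa, or somewhat less if arginine's viscosity wasn't corrected for, although size alone can't prove folding. Most likely, a little protein aggregated during arginine removal or concentration. A 60 nm particle scatters thousands of times more per unit mass, so a trace can dominate the intensity in a clear sample.

1. Spin B at 20,000 g for 15 minutes and pass it through a low-binding 0.1 µm filter. Compare A280 before and after, and send it for repeat DLS. If the small peak dominates and you retain over 90%, the aggregate was minor.

2. If the large peak persists, run size exclusion in your ITC buffer and collect the monomer.

3. Hold an aliquot at your ITC concentration and temperature for a few hours, then recheck. If it is stable, go ahead.

If the aggregate returns, keep the protein in the cell at 10 to 20 µM, or include 50 to 100 mM arginine hydrochloride. Dialyse both partners against the same buffer and run a ligand into buffer control, since mismatches produce large heats. I'd postpone only if you keep losing monomer, and then check folding by CD or a thermal melt.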